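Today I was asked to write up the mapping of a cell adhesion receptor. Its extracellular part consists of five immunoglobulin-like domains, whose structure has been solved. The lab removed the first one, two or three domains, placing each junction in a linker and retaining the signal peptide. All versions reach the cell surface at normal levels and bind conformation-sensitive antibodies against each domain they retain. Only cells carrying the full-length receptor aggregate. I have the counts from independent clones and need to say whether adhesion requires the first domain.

This is a nested series in which everything fails, so I should check where the cuts fall. Such a series is unreliable when the cuts leave part of a folded region attached. The leftover piece can disable the rest, and a longer deletion that clears it away may work again.

Our junctions are all in linkers defined by the structure. The very first deletion removes domain one completely, and the others also remove whole domains. There is no partial domain to blame. Surface delivery and antibody recognition give me evidence of folding that a blot could not. I can interpret this in the usual way, without building another deletion series.

I will start by drawing the constructs against the domain boundaries, so readers can see what each contains.

Next I will convert the counts to the fraction of cells in aggregates. For each clone, relative adhesion is 100 × (construct − negative control) / (full length − negative control), where the negative control is cells without the receptor. I will plot the clones individually and show the control scatter, which indicates how much weak adhesion we could have missed.

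Beside that plot I will put surface abundance and antibody binding, since they show that the shortened receptors are present and apparently folded.

Then I will write that the first domain is required for aggregation in these cells under our assay conditions. That does not make it sufficient. Nor can I say whether domains two and three are needed, because every construct lacking them also lacks domain one.

Finally, I will propose short alanine substitutions at conserved, exposed positions in domain one of the full-length receptor, with the same surface and aggregation measurements. Those should help locate the residues involved. The write-up can go ahead today with the data we have.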